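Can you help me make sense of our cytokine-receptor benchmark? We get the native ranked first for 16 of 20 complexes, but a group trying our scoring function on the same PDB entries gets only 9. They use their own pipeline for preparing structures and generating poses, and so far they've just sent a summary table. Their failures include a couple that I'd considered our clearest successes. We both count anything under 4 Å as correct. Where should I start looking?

Start with how the poses were made. I'd suspect your set is easier, particularly if it includes the crystal pose, uses bound side chains or comes from short random-start searches. Those can miss wrong basins that outscore the native, even with 100,000 decoys. Ask for their inputs, poses and scores for those two clearest successes, send yours, and score both sets at both sites.

- If identical files score differently, compare versions, weights and preprocessing.
- If they have no correct poses, it's their sampling, so report that separately.
- If their correct poses lose, refine both sets identically and drop your crystal poses. Recovery points to preparation, while wrong poses still winning suggests your 16 was optimistic. In that case, retest your fairly rigid successes with replica-exchange docking (or FFT, cheaper but gentler) before identical refinement, since polishing your existing decoys can't reveal basins they never reached.
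- If the same pose gets different labels, compare ligand versus interface RMSD, and the chains used. Cytokines often have several receptor sites or symmetry-equivalent ones, so a correct pose can be marked wrong.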